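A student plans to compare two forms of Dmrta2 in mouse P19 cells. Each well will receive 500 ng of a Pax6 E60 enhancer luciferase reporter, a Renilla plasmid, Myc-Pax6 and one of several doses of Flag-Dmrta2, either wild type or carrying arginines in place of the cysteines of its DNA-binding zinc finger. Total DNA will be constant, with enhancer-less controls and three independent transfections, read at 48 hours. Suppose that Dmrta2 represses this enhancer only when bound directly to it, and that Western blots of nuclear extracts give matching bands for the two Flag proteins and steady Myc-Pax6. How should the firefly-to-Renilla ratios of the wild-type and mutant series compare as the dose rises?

Pax6 activates the E60 enhancer, so wells with Myc-Pax6 and no Dmrta2 set the high starting ratio for both series. Renilla corrects for differences in transfection, and constant total DNA keeps the doses comparable.

Wild-type Dmrta2 binds DNA through its DM domain, whose fold depends on cysteines and histidines holding zinc. Adding more of this protein should occupy more copies of the enhancer and repress them. Replacing the cysteines with arginines destroys zinc coordination and therefore specific binding. Since repression here requires direct binding, the mutant has no other way to repress.

Could the substitutions instead keep the protein out of the nucleus? A damaged zinc finger can disturb nuclear import, and that would also abolish repression. However, the mutant would then be depleted from nuclear extracts, and its band there matches the wild type's. It is reaching the nucleus in comparable amounts, so mislocalisation does not explain a difference. Steady Myc-Pax6 likewise shows that a falling signal is not due to loss of the activator.

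The two series should therefore start together and separate as the dose rises. The wild-type firefly-to-Renilla ratio will fall progressively, perhaps levelling off as the sites fill, while the mutant ratio will stay roughly flat at the level given by Pax6 alone. The enhancer-less controls should remain low and largely unchanged with either protein.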